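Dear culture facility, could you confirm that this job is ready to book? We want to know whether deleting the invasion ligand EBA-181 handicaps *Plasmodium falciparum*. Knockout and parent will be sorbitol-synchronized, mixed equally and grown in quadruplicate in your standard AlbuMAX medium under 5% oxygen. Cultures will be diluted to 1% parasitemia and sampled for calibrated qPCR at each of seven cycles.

Thank you for the details. All four replicates share one recipe, whereas your question is about the gene in general. Culture conditions help determine how much a missing function matters, so a mutant can keep pace in one formulation and fall well behind in another.

With AlbuMAX as your only supplement, a flat curve could be written up as "no handicap" when it means only "none detected here". For the related ligand EBA-140, a barely visible cost in AlbuMAX appears to become about nine times larger in human serum. Nobody knows why, and some other loci are selected mainly in AlbuMAX, so for EBA-181 this is a suspicion to test.

Before booking, please add a parallel serum arm. We would divide one batch of base between 0.5% AlbuMAX II and 10% compatible serum from non-immune donors, holding supplement lots constant and matching red cells and handling. Each line would spend two cycles alone in each medium before mixing, to limit temporary effects of the switch. The booking then becomes eight competition wells and four extra days, with a cost reported for each medium and a test of the cycle-by-medium interaction.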